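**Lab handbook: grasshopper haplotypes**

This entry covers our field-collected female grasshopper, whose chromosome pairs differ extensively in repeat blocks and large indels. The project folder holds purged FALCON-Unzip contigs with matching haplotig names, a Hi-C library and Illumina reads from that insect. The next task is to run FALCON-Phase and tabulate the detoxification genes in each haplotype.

A quick default run could report genes as absent merely because FALCON-Phase cut off the unaligned haplotig ends carrying them.

1. Record Merqury completeness beforehand, to provide a baseline.
2. Set each placed haplotig's start to zero and end to its total length in the placement script, so divergent ends survive. Alignment still determines its location.
3. Mince, phase and repeat Merqury on both phases together. Growth in missing heterozygous k-mers signals loss.
4. Compare unzip-style haplotigs against phased primaries, because pseudohaplotypes disguise hemizygous regions as homozygous.
5. Confirm absences with depth and breakpoint-spanning reads, since retained ends may be misplaced.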